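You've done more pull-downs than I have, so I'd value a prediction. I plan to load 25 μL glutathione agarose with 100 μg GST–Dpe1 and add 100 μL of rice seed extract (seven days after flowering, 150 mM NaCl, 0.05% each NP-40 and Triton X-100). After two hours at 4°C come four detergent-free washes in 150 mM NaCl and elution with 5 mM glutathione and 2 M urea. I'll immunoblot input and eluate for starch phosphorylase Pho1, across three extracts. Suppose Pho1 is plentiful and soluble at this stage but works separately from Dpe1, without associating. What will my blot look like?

I'm asking what could carry Pho1 into the eluate if it doesn't bind Dpe1. Trapped extract won't contribute much: with 25 μL of beads, four washes of even a few hundred microlitres dilute it roughly ten-thousandfold or more.

Could Pho1 stick to GST or the resin? It is plentiful, and 100 μg is a generous bait load. But binding takes place in 150 mM salt with two nonionic detergents, and I see no particular reason for a soluble phosphorylase to adhere to either surface. Weakly held protein should leave during the washes even without detergent. Urea could release a residual trace, but a convincing band would need Pho1 to persist through all four washes in amounts approaching the input loaded on the gel. That seems unlikely, and a GST-only lane would check it.

I also wonder about glucan bridging, since both enzymes act on glucans and developing seeds contain plenty. That needs a single polymer to hold both proteins throughout washing. Starch granules are removed when the extract is cleared, plastidial Pho1 has low affinity for large branched glucans, and Dpe1 mainly handles short malto-oligosaccharides, which would make poor bridges. I wouldn't expect much retention that way.

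So I predict a strong Pho1 band at roughly 100 kDa in the input and no band, or only a faint trace on long exposure, in the eluate from all three extracts. GST–Dpe1 should be prominent in the eluates on a total-protein stain, confirming that the bait was loaded and recovered.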